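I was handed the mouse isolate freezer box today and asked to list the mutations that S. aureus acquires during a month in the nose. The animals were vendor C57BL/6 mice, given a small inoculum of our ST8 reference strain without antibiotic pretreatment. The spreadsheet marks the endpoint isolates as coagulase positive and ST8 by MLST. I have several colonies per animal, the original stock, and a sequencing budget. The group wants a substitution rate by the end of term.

A rate only makes sense if these isolates descend from our stock. What tells me they do? So far I have seven housekeeping genes. Purchased mice can bring their own ST8 S. aureus and yield nothing else after dosing. I could end up counting years of divergence as one month of evolution.

I see no arrival cultures, so ancestry comes first.

I'll sequence the spa repeats from the stock and each animal's colonies, setting aside different types as probable residents. Matching types still need a whole-genome comparison with the stock, which fits the budget anyway. True descendants should be nearly identical to it. I'll also sort mismatches by cage and delivery, since clustering would suggest prior carriage.

Only confirmed descendants go into the rate, and I'll report the proportion of mice that supplied them. If none did, there is no rate to calculate.

I don't know how common such residents are, as the evidence is incidental. Next time I'll bank nasal and fecal isolates from each shipment before dosing and keep separately caged shams.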